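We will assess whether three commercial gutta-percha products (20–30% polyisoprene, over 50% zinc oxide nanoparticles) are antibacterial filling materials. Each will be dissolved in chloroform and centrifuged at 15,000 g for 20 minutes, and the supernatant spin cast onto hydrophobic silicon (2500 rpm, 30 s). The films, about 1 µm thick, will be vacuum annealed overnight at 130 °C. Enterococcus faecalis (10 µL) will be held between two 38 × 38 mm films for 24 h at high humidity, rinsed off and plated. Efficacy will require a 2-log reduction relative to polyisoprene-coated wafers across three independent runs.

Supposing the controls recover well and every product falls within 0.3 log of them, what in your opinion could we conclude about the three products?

Let's follow the zinc oxide, since it is the likeliest antibacterial ingredient. Chloroform dissolves the polyisoprene but leaves the oxide as particles, with a density of about 5.6 g/mL in a liquid of about 1.5. At 15,000 g, a rough Stokes estimate has even 50 nm particles settling centimetres in 20 minutes, allowing for some thickening by the polymer. Aggregates settle faster. When we keep the supernatant, we therefore discard most of the filler.

We might worry that casting and annealing bury particles under polymer, but that is secondary if few reach the wafer. Nor does the control cancel the loss: it had no filler to lose, while each product loses over half its mass. We end up comparing polyisoprene, plus soluble additives and perhaps a trace of fines, with polyisoprene. Agreement within 0.3 log is what we would expect whether or not the original products kill bacteria.

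So we can conclude only that these extracted films fail the 2-log criterion, and the products themselves remain untested. We should repeat the assay on intact material or warm-pressed discs, against polyisoprene discs of similar finish. Measuring zinc in the films and pellets would confirm the loss.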